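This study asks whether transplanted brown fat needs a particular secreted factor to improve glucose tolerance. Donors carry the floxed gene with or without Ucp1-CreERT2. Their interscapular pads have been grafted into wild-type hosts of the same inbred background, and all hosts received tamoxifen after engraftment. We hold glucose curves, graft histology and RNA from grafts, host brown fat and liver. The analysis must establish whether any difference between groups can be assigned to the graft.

Validation will use standard qPCR. Broader mapping is needed when an animal carries the driver throughout its body, because unsampled structures may then recombine. For Ucp1-CreERT2, a single qualitative report points to a small fraction of choroid plexus cells, which normal hypothalamic, striatal and peripheral mRNA cannot exclude. Such designs should name that site and use a fluorescent reporter survey to select tissues.

Our hosts are wild type. Their choroid plexus and other organs have neither Cre nor a floxed allele, so deletion is restricted to donor-derived cells. No reporter cross is required.

We will assay the floxed exon in each graft, normalize to two stable reference genes and calculate expression relative to Cre-negative grafts as 2^(−ΔΔCt). Host brown fat and liver will be checked for compensatory expression, and histology will be used to assess graft survival. We will compare the area under the glucose curve between groups, with each host as the unit of analysis and allowance for shared donors. Given confirmed knockdown and comparable engraftment, a difference will be attributed to the graft.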